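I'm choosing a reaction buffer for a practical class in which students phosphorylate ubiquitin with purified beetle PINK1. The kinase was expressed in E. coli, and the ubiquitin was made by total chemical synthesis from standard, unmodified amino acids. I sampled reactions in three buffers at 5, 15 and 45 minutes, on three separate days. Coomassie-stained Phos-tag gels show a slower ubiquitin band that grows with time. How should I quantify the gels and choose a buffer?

You can use the shifted fraction directly as the fraction converted by PINK1.

That reading becomes unsafe when a substrate has been made in cells, because even E. coli can attach phosphate before purification. A substrate that arrives already shifted needs phosphatase treatment, repurification and subtraction of whatever shift remains. Your ubiquitin was assembled chemically from unmodified amino acids, so it started with no phosphate. The bacterial origin of the kinase does not affect this, since you are scoring only the ubiquitin bands.

1. Select unsaturated images in which the two ubiquitin bands are well separated. Exclude the much larger kinase from your measurement boxes.
2. Integrate each band and subtract the local gel background, using the same settings throughout.
3. Calculate conversion as slow/(slow + fast). Taking the ratio within a lane cancels small loading differences.
4. Check that the sum of the two bands stays roughly constant over each time course. A steady loss could mean that protein is precipitating or degrading in that buffer.
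5. Plot conversion against time for each buffer and day. Estimate the initial slope from points that still lie on a straight line from the origin. If the reaction is already leveling off at five minutes, repeat it with earlier samples or less kinase.
6. Multiply the slope by the starting ubiquitin concentration if you want a rate in concentration per minute.
7. Compare buffers within each day, then summarize the mean and spread across days. Each day counts as one replicate.

For the class, choose the buffer that reproducibly gives two sharp, easily visible bands within the time available. Stopping near half conversion will let students see both substrate and product in a single lane. Your ubiquitin stock can be used as it is.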